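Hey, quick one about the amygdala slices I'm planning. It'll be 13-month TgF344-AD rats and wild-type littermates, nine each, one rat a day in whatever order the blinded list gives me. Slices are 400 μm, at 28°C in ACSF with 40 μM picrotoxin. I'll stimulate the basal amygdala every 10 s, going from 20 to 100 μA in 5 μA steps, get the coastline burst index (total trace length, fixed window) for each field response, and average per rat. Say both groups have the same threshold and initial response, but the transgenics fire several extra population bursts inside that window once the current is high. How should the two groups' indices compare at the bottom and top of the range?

The indices should be about the same at the bottom of the range and clearly higher in the transgenics at the top.

Coastline adds up the point-to-point movement of the trace across your window. Near 20 μA, both groups will give either no response or the same small initial one, since they share a threshold. As the current rises, the curves should climb together until the extra bursts appear. Each burst then adds its own downstroke and upstroke, so the transgenic curve pulls away towards 100 μA. The size of the gap depends on how large and how numerous those bursts are.

Baseline noise adds length too, and with one rat a day, a noisy day will inflate that animal's index. To mimic a genotype effect, though, the noisy days would have to fall mostly on the transgenics, and your blinded list gives no reason for that across nine rats per group. Noise is also there at every current, so it would show up at 20 μA and wouldn't create a gap that opens only with strong stimulation. It just adds some scatter, while several population bursts in a disinhibited slice should add substantial length.

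With the rat as your unit, as planned, this would appear as a genotype by current interaction in a repeated-measures analysis. You'd read it as more repetitive firing under strong drive, with no change in threshold.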